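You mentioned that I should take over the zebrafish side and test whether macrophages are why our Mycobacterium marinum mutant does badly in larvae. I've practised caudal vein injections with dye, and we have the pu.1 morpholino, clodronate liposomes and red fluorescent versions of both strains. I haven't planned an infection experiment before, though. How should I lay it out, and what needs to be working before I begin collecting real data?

Infect both strains into control and macrophage-depleted larvae, and ask whether depletion narrows the gap. I'd start with pu.1 morpholino at the one-cell stage, then inject about 100 to 200 CFU at 30 hours, using 25 larvae per group and three independent clutches.

Get these working first:

- Confirm depletion with a macrophage reporter or neutral red, including on your final day, as the morpholino wears off.
- Make single-cell bacterial suspensions, and plate injection drops to match doses.
- Check that uninfected morphants and control-morpholino larvae stay healthy.
- Pilot both strains in morphants at your planned dose and about tenfold lower, since a permissive host may let a weak mutant catch up and mimic rescue. If only the lower dose separates them and the parent still infects reliably, include it for all groups.

Measure fluorescent area blind at two and four days post-infection, using fixed settings. The parent also overgrows without macrophages, so compare mutant-to-parent ratios before burdens saturate. Because pu.1 knockdown can also reduce neutrophils, confirm any rescue with clodronate versus PBS liposomes, given a day before infection.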